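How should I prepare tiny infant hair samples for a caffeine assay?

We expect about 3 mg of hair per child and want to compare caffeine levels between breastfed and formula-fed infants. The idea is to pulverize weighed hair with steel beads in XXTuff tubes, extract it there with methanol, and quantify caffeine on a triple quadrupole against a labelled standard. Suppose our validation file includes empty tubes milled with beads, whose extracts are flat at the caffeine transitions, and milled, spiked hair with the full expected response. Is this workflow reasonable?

Best answer: Your validation samples went through the mill, and that detail settles the question. A bottle of clean solvent would say nothing about what the tubes and beads contribute. Your blanks and spikes had the same exposure as the infant samples will, and they show neither a false caffeine signal nor a loss of response.

I looked for this because methanol extraction inside the milling tube does add contamination to bead-milled hair. If you were surveying every detectable feature, the higher background could make a blank filter throw out genuine metabolites. You would then need to tip the dry powder into a fresh, tared tube, weigh it, extract it there and scale the signals to that weight.

For a targeted measurement with controls like yours, the additional compounds do not affect the answer, whatever their source. With only 3 mg per child, you also benefit from keeping every bit of powder in the extraction.

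Go ahead with the one-tube workflow, and compare the feeding groups using caffeine per milligram of original hair.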